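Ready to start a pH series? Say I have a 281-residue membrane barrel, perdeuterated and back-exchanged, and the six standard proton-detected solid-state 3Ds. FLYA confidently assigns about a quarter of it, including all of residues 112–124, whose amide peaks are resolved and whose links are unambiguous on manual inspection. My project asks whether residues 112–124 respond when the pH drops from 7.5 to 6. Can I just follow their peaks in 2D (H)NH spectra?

Yes. Getting only a quarter of a large barrel from six spectra becomes a problem when you need sites across the protein, which is when you would add a pair of linking experiments. Every residue you care about is already assigned and verified.

Record (H)NH spectra in small pH steps, holding temperature, spinning rate and ionic strength constant. Reference them identically and follow each peak from one step to the next. Then plot the proton and nitrogen shift changes against pH for residues 112–124.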